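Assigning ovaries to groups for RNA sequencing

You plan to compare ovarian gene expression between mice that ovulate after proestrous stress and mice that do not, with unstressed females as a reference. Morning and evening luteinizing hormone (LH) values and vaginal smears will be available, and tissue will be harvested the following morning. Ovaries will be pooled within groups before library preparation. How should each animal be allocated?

Allocate no mouse to the negative pool until both oviducts have been searched throughout. Stressed mice without a detected surge mostly have no oocytes, but an occasional one has them below an empty ampulla. Checking only ampullae would mix her ovulated ovaries into the negative pool, which cannot be undone.

1. Harvest both oviducts with their ovaries and a little uterus about 16 to 17 hours after the expected LH peak. Preserve each animal's ovaries individually.
2. Check that reference females harvested alongside have cumulus-enclosed oocytes in swollen ampullae.
3. In buffered saline, puncture each swollen ampulla and count the oocytes.
4. Where the ampulla is unswollen or empty, open the entire oviduct with fine needles. Write down number and position, and flag damaged tissue.
5. Assign each mouse to ampullary oocytes, oocytes further down, or none detected.
6. Record surge status independently. A workable threshold is the proestrous morning LH mean plus three standard deviations. Do not allocate by LH, which occasionally disagrees with oocyte findings in either direction, or by smears, which can be estrous without ovulation.

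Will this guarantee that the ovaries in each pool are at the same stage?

No. It catches oocytes that an ampulla puncture misses, but it does not date their release. Mice with lower oocytes may have ovulated early, or on schedule with faster transport. If timing matters, try collecting another cohort before controls ovulate. Fresh oocytes then would indicate early ovulation, whereas finding none would settle little.

You may also meet no such mice, since the finding rests on very few animals of one strain under one combined stress regimen. Search every batch regardless. Keep any with lower oocytes out of both pools, and report them separately with timing unconfirmed.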